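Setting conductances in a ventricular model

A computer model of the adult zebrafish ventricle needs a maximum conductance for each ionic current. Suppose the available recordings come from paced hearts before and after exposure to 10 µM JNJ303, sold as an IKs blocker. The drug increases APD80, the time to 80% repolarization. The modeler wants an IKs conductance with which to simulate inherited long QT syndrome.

Tuning the conductance to reproduce this prolongation would probably inflate it. JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1, so most IKs survives this dose. Before fitting any blocker response, require that APD80 − APD25, an estimate of phase 3, increases, and that prolongation grows once E4031 has blocked IKr. JNJ303 detectably meets neither requirement, although limited evidence leaves room for small effects. Fit instead to chromanol 293B recordings that satisfy both, since chromanol does block the fish channel. Until then, treat the conductance as undetermined.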